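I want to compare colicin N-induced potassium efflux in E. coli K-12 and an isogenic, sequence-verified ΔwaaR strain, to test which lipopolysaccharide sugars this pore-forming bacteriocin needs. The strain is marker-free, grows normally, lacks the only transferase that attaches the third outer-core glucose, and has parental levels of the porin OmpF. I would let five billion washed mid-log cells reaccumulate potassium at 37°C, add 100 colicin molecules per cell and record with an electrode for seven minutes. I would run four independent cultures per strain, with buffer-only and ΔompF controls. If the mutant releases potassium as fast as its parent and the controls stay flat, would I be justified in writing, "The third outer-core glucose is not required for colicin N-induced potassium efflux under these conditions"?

The proposed sentence makes a narrow claim, that efflux can occur without the third outer-core glucose. It would fail if the mutant still carried that sugar, or if the potassium escaped for some reason other than normal colicin action.

Retention of the sugar would require another enzyme or leftover parental lipopolysaccharide. The deletion is sequence-verified and removes the only transferase responsible, and a stable mutant grown to mid-log phase has no parental material to inherit. Anything attached beyond that glucose will also be lost, but this would complicate only a defect. Unchanged efflux would show that those residues are dispensable too.

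A truncated core might instead make the cells leaky. However, potassium is retained by the inner membrane, and spontaneous leakage would appear in the mutant's buffer-only trace. A nonspecific effect of the colicin preparation should appear in the ΔompF control. Parental OmpF levels also exclude extra porin compensating for poorer binding.

The remaining concern is dose. A single pore can drain a cell's potassium quickly, so 100 molecules per cell could conceal a moderate loss of affinity or entry efficiency. That would undermine a statement that the glucose contributes nothing to binding. It does not undermine the statement proposed, because a sugar that was required at this dose could not be removed without impairing efflux. Likewise, seven minutes is sufficient if both strains visibly release potassium within it, and four independent cultures can readily distinguish a parental response from a flat one.

None of these risks changes the interpretation. The experiment should go ahead as planned, and if the mutant matches its responding parent while the controls stay flat, the sentence is justified as written.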